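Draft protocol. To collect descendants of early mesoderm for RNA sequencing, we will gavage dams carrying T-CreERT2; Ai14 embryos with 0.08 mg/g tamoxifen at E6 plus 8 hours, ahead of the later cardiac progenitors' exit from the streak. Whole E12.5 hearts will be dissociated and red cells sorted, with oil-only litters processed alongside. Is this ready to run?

Comments. Tamoxifen-independent recombination is the obvious concern, but the oil-only litters will reveal it. My difficulty is that timing alone separates two populations sharing one switch. When an inducer lingers, the population with more of that switch may respond best, even if it arrives second.

Here activity lasts at least a day, and T rises within hours. Probably for that reason, this dose labels later-derived atrial and outflow myocardium about three times as completely as ventricle. Your "early" library would contain many late descendants, and drug clearance won't exclude them. Please revise as follows.

1. Use Foxa2-CreERT2, which spares the atrial lineage, dosing at E6 plus 21 hours after a two-hour mating.
2. Confirm atrial exclusion in E12.5 sections.
3. Dissect away the outflow tract and surrounding tissues before sorting, since Foxa2 also labels outflow tract, endoderm and axial mesoderm.
4. Breed enough litters to allow for about 10% ventricular coverage and some unlabelled hearts.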